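## Oligomycin can mimic CCCP through reactive oxygen species

In arterial smooth muscle stimulated with high K⁺, the ATP synthase inhibitor oligomycin suppresses Ca²⁺ oscillations at least partly by raising reactive oxygen species (ROS). The uncoupler CCCP also suppresses them, so ATP loss looks like the shared cause. That inference misleads because the drugs act differently: the mitochondrial antioxidant MitoTEMPO lessens oligomycin's inhibition but leaves CCCP's unchanged.

## Pair each inhibitor with MitoTEMPO

Before blaming ATP loss, test 1 µM oligomycin and 1 µM CCCP, each with and without 10 µM MitoTEMPO. This requires extra groups, including vehicle and MitoTEMPO alone.

Measure total ROS as well as superoxide, because a superoxide probe alone can miss the rise.

Measure ATP if either drug still inhibits with MitoTEMPO present. The remaining inhibition could reflect ATP loss, but does not prove it.

## Check oligomycin in your preparation

Results differ between labs, so check your own preparation. Record oscillations before and after vehicle, oligomycin, MitoTEMPO or both drugs, with matched timing. Vehicle and MitoTEMPO-only groups must keep oscillating.

If MitoTEMPO relieves inhibition beyond any effect it has alone, do not read that inhibition as ATP dependence. Partial relief leaves room for both causes.

Without relief, confirm that MitoTEMPO prevented any ROS rise, then measure ATP.

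If oligomycin leaves oscillations unchanged, confirm that it is active, then use it as usual.

## Where the ROS effect holds

The effect is established in opened mesenteric arteries from male rats, stimulated with 30 mM K⁺ at 20°C, with wortmannin preventing contraction. Even in these arteries, oligomycin spares the slow Ca²⁺ plateau and the response to photoreleased inositol trisphosphate (IP₃). Warm, pressurized arteries, agonist-evoked oscillations and other smooth muscles may behave differently, but do not assume that they escape the problem.

## When oligomycin remains the right control

Oligomycin works as usual when it blocks the synthase but leaves your response unchanged, because there is no inhibition to misattribute. It also remains suitable for estimating ATP-linked oxygen consumption. You can still include it in both groups of a CCCP experiment to stop the synthase from consuming ATP, provided a measurable response remains.

When oligomycin itself suppresses oscillations, run the MitoTEMPO comparison and measure ROS before attributing either drug's effect to ATP loss.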